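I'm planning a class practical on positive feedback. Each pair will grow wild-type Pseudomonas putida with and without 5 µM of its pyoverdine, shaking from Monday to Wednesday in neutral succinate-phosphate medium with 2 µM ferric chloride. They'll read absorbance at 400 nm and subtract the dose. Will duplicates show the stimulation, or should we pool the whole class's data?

Your statistics assume that the "without" flasks stay without, although their occupants can make the additive. Wherever a sample comes by an input unaided, supplying it seems to accomplish little. One iron–sulfur protein is already paired before receiving the cluster that should pair it, probably because a stray metal has taken the cluster's place.

In your medium, iron-limited controls will fill with their own pyoverdine by Wednesday. The supplement also feeds cells iron, so pooling could give the class convincing evidence of negative feedback.

Settle the baseline before the numbers. Ferric chloride at 2 µM induces synthesis, but the same concentration of fresh ferrous sulfate can keep it off for both days, with no chelator needed. On Monday, have students add pyoverdine first, followed by 2 µL per mL of just-made, filtered 1 mM ferrous sulfate. Strains may differ, so rehearse in triplicate, confirm that controls grow with almost no colour, and let that scatter decide whether to pool.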